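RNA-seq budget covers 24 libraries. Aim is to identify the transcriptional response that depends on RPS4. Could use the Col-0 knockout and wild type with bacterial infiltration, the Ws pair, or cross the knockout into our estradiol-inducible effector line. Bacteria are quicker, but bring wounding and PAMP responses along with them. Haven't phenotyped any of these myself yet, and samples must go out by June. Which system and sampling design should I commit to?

I'd commit to the Ws pair, with PopP2 delivered by Pseudomonas fluorescens Pf0-1 carrying a type III secretion system. The catch with AvrRps4 is that RRS1B/RPS4B also recognises it in both accessions, so an rps4 single mutant can retain much of the response. PopP2 recognition in Ws depends on RRS1-R/RPS4 and avoids that backup.

Use two genotypes, two strains (PopP2 and its inactive C321A variant), two times (about 4 and 8 hours) and three independent replicates, making 24 libraries. Test the genotype by strain interaction, which accounts for the shared wounding and PAMP responses. Infiltrate four- to five-week-old plants at OD600 0.2 in 10 mM magnesium chloride, always at the same time of day. Pool leaves from three or four plants per sample, and aim for 20 million reads each.

Request any missing strains now, then pilot before making libraries. Confirm the genotypes, look for wild-type-specific collapse at 24 hours, and run qPCR for ICS1 and FMO1 at 2, 4, 6 and 8 hours to choose times before collapse. Freeze a spare replicate during the real harvest.

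If you need AvrRps4 specifically or can't get PopP2, use the same design in Col-0 with AvrRps4 versus its KRVY mutant. Try your single knockout grown and infected at 24°C, since backup resistance, partly from Col-0's SNC1, can mask it at 22°C but fail when slightly warmer. This varies between labs, so first check at both temperatures with DC3000(avrRps4) counts and the qPCR pilot. If the genotypes don't separate, use Col-0 versus rps4 rps4b, accepting that it measures both receptors together. Leave the estradiol cross for later, as it needs at least two generations and still retains RPS4B.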